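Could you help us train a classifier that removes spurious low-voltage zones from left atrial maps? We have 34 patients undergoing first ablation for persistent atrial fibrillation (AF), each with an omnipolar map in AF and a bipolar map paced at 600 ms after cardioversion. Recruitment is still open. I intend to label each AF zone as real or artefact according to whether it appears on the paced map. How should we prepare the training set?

Fix the labels first. Your reference changes rate as well as rhythm, and some tissue loses voltage only when driven quickly. Most of your artefact labels, perhaps nine in ten, could belong to reproducible zones, which the classifier would learn to erase.

In new patients, acquire bipolar maps at 600 ms and then 250 ms before ablation, with the same catheter, settings and pacing site. Require 1:1 atrial capture and pause if blood pressure falls. Sample all three maps at similar density, pair points within 3 mm along the surface, and define low voltage as below 0.5 mV.

Label an AF zone fixed if it is low at 600 ms, functional if it is normal there but low at 250 ms, and unconfirmed if it is normal at both. Only unconfirmed zones are candidates for artefact. In your existing patients, zones that disappeared are indeterminate, so keep them out of training.

Evidence for that proportion is limited, so count your own classes before fitting. You may have too few unconfirmed zones to train a filter.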